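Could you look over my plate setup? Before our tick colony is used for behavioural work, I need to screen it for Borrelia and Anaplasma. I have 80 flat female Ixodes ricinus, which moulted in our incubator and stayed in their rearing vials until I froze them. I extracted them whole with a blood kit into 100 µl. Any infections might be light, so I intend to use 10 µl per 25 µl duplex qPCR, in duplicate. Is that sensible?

Yes, go ahead with 10 µl. Extracts of ticks pulled off animals, even flat ones, can silence a target completely, which calls for about 2 µl and spike checks across dozens of extracts. Your females are unfed, laboratory-bred adults that came straight from their vials, so that reason to reduce the volume is absent. Using less would only cost you light infections. Labs report differing experiences with tick extracts, so check that your routine positive control amplifies for both targets in colony extract. Include your normal blanks, and read the negatives as usual.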